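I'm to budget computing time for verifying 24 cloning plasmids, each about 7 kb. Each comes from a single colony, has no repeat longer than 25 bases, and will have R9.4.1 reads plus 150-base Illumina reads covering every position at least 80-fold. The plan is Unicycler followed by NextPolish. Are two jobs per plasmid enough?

Mixed clones would be the usual concern, but single-colony preparations make them unlikely.

I notice that all the polishing rests on one kind of evidence, which matters whenever some errors lie beyond its reach. In bacterial chromosomes, repeats probably shelter errors from short reads. That would explain why running medaka first, despite adding thousands of temporary errors, gives a better final sequence.

For that trade to pay, though, there must be somewhere for errors to shelter. My reads are six times longer than the longest repeat, and no position lacks coverage. They can be placed unambiguously throughout, so NextPolish can examine every base.

I'll budget 48 jobs, one assembly and one short-read polish per plasmid, and compare each result with its design as usual.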